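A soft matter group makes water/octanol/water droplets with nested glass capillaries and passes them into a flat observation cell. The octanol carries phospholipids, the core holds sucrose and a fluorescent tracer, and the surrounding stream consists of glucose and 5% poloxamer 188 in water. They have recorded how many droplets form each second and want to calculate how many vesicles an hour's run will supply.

Each droplet must shed its oil and survive, so:

Vesicles = droplets × fraction separating × fraction of those staying sealed.

Without glycerol, 5% poloxamer can push the last factor toward zero, although some labs are inexplicably unaffected. Droplet counts therefore cannot give yield. Count tracer-filled, membrane-labeled vesicles in a small sample, and try 0.1% w/v if they burst.

If the separating fraction then stays low without salt, try confined flow near 1 mm/s, extra lipid or negative charge, or one minute at 2,000 × g. Remeasure, because these remedies derive from one apparatus.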